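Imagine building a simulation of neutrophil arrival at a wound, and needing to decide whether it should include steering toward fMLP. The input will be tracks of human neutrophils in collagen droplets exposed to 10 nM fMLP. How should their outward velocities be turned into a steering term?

Let gradient velocity be steering plus bias. With fMLP equal in gel and medium, cells still drift slightly outward. If that is bias, subtracting it isolates steering. If it is chemotaxis toward adsorbed attractant, subtraction removes signal and could erase a weak term. Which applies is unsettled.

So take stimulated speed from uniform droplets and report their drift separately. Judge direction against attractant-free droplets and gel-only droplets, where outward bias cannot explain inward movement, though fMLP reverses cells less distinctly. Run the simulation with both gradient minus attractant-free and gradient minus uniform.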